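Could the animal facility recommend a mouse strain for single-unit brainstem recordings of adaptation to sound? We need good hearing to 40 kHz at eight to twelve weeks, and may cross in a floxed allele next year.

I'd use CBA/CaJ. It hears well at 40 kHz far beyond twelve weeks and has plenty of published brainstem physiology for comparison. CBA/J also hears well, but carries retinal degeneration.

Avoid plain C57BL/6, whose Cdh23 ahl allele can raise high-frequency thresholds within your age window. DBA/2J, BALB/c and CD-1 are also poor choices.

Your floxed allele and Cre driver will probably arrive on B6. An F1 with CBA/CaJ hears well because ahl is recessive, but intercrossing for homozygous floxed mice brings it back, so genotype Cdh23 and use littermate controls. If the cross is likely, consider starting with Cdh23-corrected B6, such as the B6.CAST congenic, so this year's data stay comparable.

Check ABRs at 8, 16, 32 and 40 kHz in the first cohort, with the speaker calibrated at the ear. If you'll measure synaptic depression at the calyx of Held, check spontaneous rates too, since a background with fast resting firing may leave little for sound to depress.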